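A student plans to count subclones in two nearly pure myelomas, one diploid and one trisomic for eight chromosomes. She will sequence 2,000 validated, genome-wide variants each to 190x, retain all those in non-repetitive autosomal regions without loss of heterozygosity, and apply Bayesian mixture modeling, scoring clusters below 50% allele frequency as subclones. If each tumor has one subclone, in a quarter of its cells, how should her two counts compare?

Let's work out where the peaks fall, since the model sees only allele frequencies. In the diploid tumor, a mutation present in every cell occupies one of two copies and sits near 50%. A mutation in a quarter of the cells sits at 12.5%. At 190x, the sampling spreads are roughly 3.6 and 2.4 percentage points, so we get two clean clusters. We should treat the one near 50% as the founder even if slight impurity nudges it lower.

Now we draw the trisomic tumor. Its disomic chromosomes give those same peaks. But an ordinary trisomy keeps both parental alleles, so it passes her loss-of-heterozygosity filter. On those chromosomes, a mutation present in every cell on one of three copies sits at 33%. One acquired before the gain, on the duplicated copy, sits at 67%. The subclone's mutations sit at a quarter of 33%, or about 8.3%.

Is the 33% peak big enough to matter? Eight chromosomes could carry roughly a third to a half of her variants, so we expect it to hold hundreds if most mutations are clonal. It lies about five sampling standard deviations below 50%, and the model should readily separate it. Her rule will then call it a subclone in about two thirds of the cells, although its mutations are in all of them.

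The peaks at 8.3% and 12.5% are only about two standard deviations apart. They may merge or split, depending on how many subclonal variants there are and how strongly the model penalizes extra clusters.

So we expect one subclone in the diploid tumor and most likely two in the trisomic tumor, or three if the low peaks separate, despite identical true counts. She should restrict clustering to copy-number-neutral regions, or convert frequencies to cancer cell fractions using local copy number and mutation multiplicity. Both counts should then be one.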